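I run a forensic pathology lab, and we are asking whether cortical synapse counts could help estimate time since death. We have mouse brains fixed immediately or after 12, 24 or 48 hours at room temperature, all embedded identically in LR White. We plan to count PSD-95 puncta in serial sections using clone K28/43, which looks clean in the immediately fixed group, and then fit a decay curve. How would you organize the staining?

Your antibody has been checked only in the group with no postmortem delay. That matters because K28/43 labels embedded mouse and surgical human cortex but gives almost nothing specific in human autopsy cortex, even though sibling clones show that PSD-95 is still there. Your curve could therefore track one antibody's failure while synapses remain. Postmortem alteration of its epitope is an untested explanation, and the limited evidence gives no time course, so you need to check your mice.

Before the full run, titrate K28/77, K28/74 and K28/37 in parallel with K28/43 on 70 nm ribbons from several animals at every delay. Leave fixation unchanged. Co-stain with synapsin and an independent PSD-95 antibody, exclude autofluorescent granules, and look for puncta that continue into a second section beside a terminal and spare nuclei.

Let the reference marker define synapses, and judge each clone by synapses found per volume and by the share of its puncta that are synaptic. Apply one clone to the entire series. Interpret a decline biologically only after a second clone reproduces it.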